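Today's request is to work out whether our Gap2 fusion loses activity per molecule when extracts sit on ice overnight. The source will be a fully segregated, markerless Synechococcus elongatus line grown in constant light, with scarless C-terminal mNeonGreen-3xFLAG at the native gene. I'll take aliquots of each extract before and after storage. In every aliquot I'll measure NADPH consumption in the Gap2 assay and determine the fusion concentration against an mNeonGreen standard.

This strain makes me pause, because S. elongatus in constant light holds only about half the normal amount of Gap2 when it carries this tag. If I were pairing its counts with activity from wild-type cells, I'd need the abundance ratio between the strains, and I'd tentatively double the counts until I had it.

But where do my numbers come from? The rate and the concentration are both read from one aliquot of tagged extract. The molecules I count are the ones I assay, and the question is about the fusion. Having less enzyme in the tube is already reflected in the measured concentration, so wild-type abundance has no place in the arithmetic.

That leaves the usual procedure. I'll subtract the no-substrate blank from each initial rate, convert to moles of NADPH per second, and divide by the moles of fusion subunit in the cuvette. I'll use the concentrations exactly as measured and compare fresh with stored activity per subunit across independent extracts.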